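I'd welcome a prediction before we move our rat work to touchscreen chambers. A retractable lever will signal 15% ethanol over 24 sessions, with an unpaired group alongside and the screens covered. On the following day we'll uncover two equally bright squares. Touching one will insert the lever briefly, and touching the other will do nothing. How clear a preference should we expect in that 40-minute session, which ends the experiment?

The difficulty in predicting it is that your experiment ends on the day the animals first meet the thing they must operate. Early activity on any unfamiliar device can mix investigation, trial and error, and real effort to obtain the outcome, so it may be a poor guide to what the outcome is worth.

Your rats might therefore touch both squares about equally even if the lever has become a reinforcer. You would be tempted to blame either the conditioning or the new chambers.

With nose-poke apertures, an ethanol cue can yield no preference initially, then yield one in some later sessions, sometimes just in the sign-trackers that engaged the lever during training. Whether investigation actually masks it is unknown, and a brief preview of the apertures doesn't ensure success on the first test. The delay comes from one laboratory, while others commonly see food cues work in a single session. Extending it to screens is only my suspicion.

To find out, run about four daily tests without ethanol. Identify sign-trackers first, and let the active square earn 2.5 seconds of lever for each of the first three touches, then for every second touch on average. Compare active minus inactive touches between paired and unpaired rats, and between sign-trackers and other paired rats, with planned, corrected contrasts. A delay should show as a group difference that increases after the first day. Test that change directly, since significance on one day and not another won't establish it.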